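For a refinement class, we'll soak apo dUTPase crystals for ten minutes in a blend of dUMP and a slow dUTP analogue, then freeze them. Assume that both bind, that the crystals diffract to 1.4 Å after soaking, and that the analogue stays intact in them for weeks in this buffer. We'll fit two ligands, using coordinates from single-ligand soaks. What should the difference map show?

Soaking damage is the obvious concern, but diffraction to 1.4 Å puts it to rest.

You are also borrowing a pose for one component of a mixture, and a wrongly borrowed pose pushes its error into occupancies and leftover peaks. That requires the reference to represent a different state from the one in the sample. It can happen when an analogue reacts inside dUTPase crystals: the newly made phosphate stays in its inverted pose, while added dUMP relaxes and leaves an oxygen site unexplained.

Your analogue, however, lasts for weeks, and the soak takes minutes. All your dUMP comes from the bottle, just as in the reference. Expect an essentially featureless difference map around the α-phosphorus, with the outer phosphates accounted for by the analogue's partial occupancy. Use the soaked coordinates as planned, and refine the two occupancies in the ordinary way.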